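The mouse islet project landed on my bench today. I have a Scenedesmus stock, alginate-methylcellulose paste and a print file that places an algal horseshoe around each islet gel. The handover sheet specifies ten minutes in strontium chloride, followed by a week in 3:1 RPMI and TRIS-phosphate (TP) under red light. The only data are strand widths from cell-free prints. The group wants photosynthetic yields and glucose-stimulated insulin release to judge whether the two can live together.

The line that worries me is the move out of strontium. If I pipette the RPMI mixture on next, the algae may die slowly while looking normal at first, and I could wrongly conclude that they cannot live with islets.

I'll have TP, made with nitrate in place of ammonium, open in the hood before I start. The moment the bath is off, I'll flood each gel with it, time five minutes, and then swap in the mixture. Merely rinsing would buy me very little. Could strontium phosphate precipitate? That is no reason to hold back, since RPMI carries more phosphate than TP does, and the gels should stay intact.

The protection is unexplained and known for only one strain, so I'll include some horseshoes without the soak and some maintained in TP, reading yields on days one, four and seven. A weak first reading calls for a dissolved oxygen check, because recovery can take most of the week. Islets are said to cope with the soak, but I'll stain for viability with and without it.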